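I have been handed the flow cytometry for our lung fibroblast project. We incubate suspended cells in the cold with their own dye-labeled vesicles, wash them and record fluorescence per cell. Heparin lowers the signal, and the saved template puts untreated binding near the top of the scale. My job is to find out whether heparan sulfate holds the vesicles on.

That template assumes the signal can only fall. Can I justify that? Heparin is more sulfated than heparan sulfate and binds more partners, so competition cannot tell me what the native chains do. They may be in the way. With fibroblasts, stripping either the cells or the vesicles can give roughly 2 to 2.5 times the binding, which would push my events off scale.

My first tube will therefore contain digested cells with vesicles. I will set detector voltage on it and check with calibration beads that a tenth to five times control reads linearly.

I will start with heparinase I at 1.2 and heparinase III at 0.6 milliunits/mL for an hour at 37°C, alongside mock and chondroitinase ABC tubes. Antibody staining and a ligand that needs heparan sulfate should both drop. Binding then takes an hour at 4°C.

After subtracting autofluorescence, I will take ln(treated/mock) for each independent run, t-test those values against zero and exponentiate their mean. An increase would point to a barrier.

Other groups' findings are mixed, so I need these runs to tell me which way our line goes.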